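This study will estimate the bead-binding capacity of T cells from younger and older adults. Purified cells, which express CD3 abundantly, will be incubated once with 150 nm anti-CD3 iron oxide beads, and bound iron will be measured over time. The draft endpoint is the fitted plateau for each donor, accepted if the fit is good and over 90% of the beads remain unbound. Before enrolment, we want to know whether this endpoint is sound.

We will replace the draft endpoint with the load at which further bead additions produce no gain. For HMX beads of this size on human T cells, a well-fitted first plateau can be just a third to a half of that load, despite a large unbound excess. The gap may differ with our product, and neither draft criterion would detect it.

Aliquots of 10^6 cells will receive 16 µg of beads in 100 µL of PBS containing 5% BSA, for 30 minutes at 4 °C with mixing every 10 minutes. After pelleting and resuspension, round two will supply 48 µg, and subsequent rounds 16 µg each. We will schedule four rounds and a higher-dose tube, without assuming that this schedule outperforms one incubation matched for total dose and time.

Washed aliquots from every round will be assayed for iron. Identically treated CD3-negative cells will correct for accumulating background and aggregates.

A donor's value will enter the age comparison only when the last round and higher dose add nothing beyond replicate variation. Otherwise, rounds will continue.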